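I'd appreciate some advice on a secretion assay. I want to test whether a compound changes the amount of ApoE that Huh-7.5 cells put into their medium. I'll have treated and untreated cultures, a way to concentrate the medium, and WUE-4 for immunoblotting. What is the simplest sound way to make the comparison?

Normally you'd compare neighboring lanes directly, but that assumes both samples give equal signal per molecule. Sialic acid reduces WUE-4's response to Huh-7.5 ApoE, denatured or not, and treatments can alter sialylation. A fainter band could therefore reflect more sialic acid with no less protein.

Put both treated and untreated concentrates through a one-hour neuraminidase digest at 37°C before loading. Include a buffer-only mock of each, so you can see that the enzyme has shifted the slow bands into a faster one. Base your conclusion on the enzyme-treated pair.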